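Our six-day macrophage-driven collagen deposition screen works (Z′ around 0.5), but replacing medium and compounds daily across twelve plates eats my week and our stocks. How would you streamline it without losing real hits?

I'd switch to dosing on days 0, 2 and 4, after a bridging experiment. Compare daily, alternate-day and day 0/3 feeding using your controls and about a dozen compounds, including weak hits and inactives. Take the lightest schedule that retains weak hits, cell counts and Z′ near 0.5. Don't drop to a single day 0 dose without testing it the same way, since it may miss compounds whose targets matter later.

- Prepare single-use compound plates in one session, then dose by multichannel or 96-channel head.
- Try half-medium changes with 1× compound, which save stock and preserve macrophage-derived signals, although unstable compounds will dwindle.
- Replace ordinary ascorbate with ascorbate 2-phosphate (100 to 200 µM), which lasts between feeds.
- Fill edge wells with PBS to limit evaporation.

If hits fade, try compound-only top-ups between feeds, watching for toxicity from accumulation. Keep daily replacement for known unstable compounds and for confirming borderline hits.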